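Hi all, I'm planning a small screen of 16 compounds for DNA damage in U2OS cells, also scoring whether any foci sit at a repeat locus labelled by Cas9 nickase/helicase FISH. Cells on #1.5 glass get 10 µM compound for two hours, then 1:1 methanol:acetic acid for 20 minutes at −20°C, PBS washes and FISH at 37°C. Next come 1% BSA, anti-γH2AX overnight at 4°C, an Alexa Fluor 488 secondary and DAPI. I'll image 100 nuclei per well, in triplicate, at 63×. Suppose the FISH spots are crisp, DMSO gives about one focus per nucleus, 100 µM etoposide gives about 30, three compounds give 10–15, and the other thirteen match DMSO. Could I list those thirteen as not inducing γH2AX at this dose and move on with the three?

The thirteen negatives depend on whether a modest γH2AX response would survive this processing. The FISH reagents are an unlikely problem. Cas9 nicks DNA and the helicase needs ATP, but cells fixed in methanol and acid should no longer mount a damage response, and the low DMSO count agrees. BSA is a suitable block for a phospho-epitope, and 300 nuclei per compound is adequate sampling.

The fixative needs more thought. Methanol and acetic acid make DNA accessible partly by removing chromatin proteins, and histones are acid-soluble. With no crosslinking, some H2AX could be lost during fixation or the subsequent washes and 37°C incubation, although laboratories report mixed results on how much histone staining suffers. Crisp FISH spots offer no reassurance, because they report on DNA and could even benefit from histone loss.

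Etoposide and the three hits show that some epitope survives, so the stain has clearly not failed. However, 100 µM etoposide is a very heavy dose, which after two hours typically gives crowded, merging foci or nearly pan-nuclear staining in formaldehyde-fixed U2OS cells. About 30 countable foci could reflect merging or the counting threshold, but it could also mean that only the brightest signal remains. The single focus in DMSO suggests some sensitivity, although spontaneous foci can be unusually large. Nor do the hits establish a detection limit, since their true damage levels are unknown. Weak inducers, particularly those giving the fine or diffuse staining of replication stress, could therefore resemble DMSO.

Move on with the three, which are credible hits, but record the thirteen as provisional. Before listing them as non-inducers at 10 µM for two hours, repeat them on one plate fixed in 4% formaldehyde without FISH, alongside DMSO and a low etoposide dose such as 1 µM, scoring nuclear intensity as well as foci. Missed compounds are a risk rather than a prediction, but there is good reason to think the present data cannot exclude them.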